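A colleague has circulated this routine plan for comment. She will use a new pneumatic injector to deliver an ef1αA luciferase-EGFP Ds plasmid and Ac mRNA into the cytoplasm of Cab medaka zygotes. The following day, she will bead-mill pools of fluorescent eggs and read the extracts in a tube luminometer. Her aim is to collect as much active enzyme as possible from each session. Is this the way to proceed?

Change the target to the yolk. Cytoplasmic injection favors expression in the embryo itself, but your bead mill extracts the entire egg. For this plasmid with Ac mRNA, yolk delivery gives three to four times the activity per unit of protein, with only modestly lower survival. Inject 2–4 nL at the one-cell stage, using 10 ng/µL plasmid and 100 ng/µL mRNA. Divide a few clutches between the two sites at equal volumes, keeping uninjected eggs as blanks. Adopt the yolk if it gives more blank-corrected activity per egg injected.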